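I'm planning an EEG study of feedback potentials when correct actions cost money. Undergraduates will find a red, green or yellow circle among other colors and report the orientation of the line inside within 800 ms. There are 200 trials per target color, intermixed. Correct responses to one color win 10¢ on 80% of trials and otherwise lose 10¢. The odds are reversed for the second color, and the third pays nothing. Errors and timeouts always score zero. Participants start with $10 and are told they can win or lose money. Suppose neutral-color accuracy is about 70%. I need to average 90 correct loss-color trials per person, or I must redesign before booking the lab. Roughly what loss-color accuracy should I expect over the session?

Ninety correct trials out of 200 means you need 45% accuracy. A correct response to the loss color is worth minus 6¢ on average, while an error costs nothing. Someone maximising earnings would therefore let every such trial time out. At 70% accuracy, failing to do so costs about $8.40 over the session.

Will undergraduates find that strategy? They have been asked to report a line correctly, and nobody has told them that failing can pay. They must notice that color predicts the outcome, despite intermixed trials and one reversal in five, and then decide to go against the instruction. Their errors do reveal the zero payoff, but an error is likely to feel like failure rather than escape.

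Imagine giving them several seconds and charging a dollar each time. Deliberate avoidance would probably spread quickly. With 800 ms and ten cents, the situation is quite different. Neutral accuracy of 70% shows that finding the target and answering already stretches them. Checking its value and withholding the response adds work, while answering promptly is useful or harmless on two thirds of trials.

Session length matters as well. Twenty trials per color would teach almost nothing, while thousands might make opting out routine. At 200, I expect many to dislike the loss color, with deliberate failure lagging well behind. Some slowing could push responses past the deadline, but that should cost only a few points. The endowment is unlikely to force a rethink, because gains roughly offset losses.

Allow, pessimistically, for a quarter of participants to stop answering that color halfway through. If everyone otherwise scores 67%, the group still averages about 59%, comfortably above your threshold.

My forecast is roughly 65% loss-color accuracy, or about 130 correct trials per person, so I would book the lab with this design. Watch the first few participants for a late rise in loss-color timeouts. I am fairly confident that the average will clear 90, although an occasional individual may fall short.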